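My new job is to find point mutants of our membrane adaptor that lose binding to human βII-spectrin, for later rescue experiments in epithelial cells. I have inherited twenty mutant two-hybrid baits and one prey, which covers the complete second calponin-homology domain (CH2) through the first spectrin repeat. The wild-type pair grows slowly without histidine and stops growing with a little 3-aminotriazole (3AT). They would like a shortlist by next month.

First I'll rebuild the prey without the first helix of CH2, keeping its far end unchanged. That helix can suppress binding even after CH1 is removed. With wild type barely registering, a slight defect and a complete loss would both give blank plates, and I could shortlist mutants that still bind. I'll compare old and new preys against wild-type bait over 0–200 mM 3AT, checking expression and including empty-bait controls. If the deletion gives strong, bait-dependent growth, I'll rank the mutants on that prey and confirm that the failing ones are expressed.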